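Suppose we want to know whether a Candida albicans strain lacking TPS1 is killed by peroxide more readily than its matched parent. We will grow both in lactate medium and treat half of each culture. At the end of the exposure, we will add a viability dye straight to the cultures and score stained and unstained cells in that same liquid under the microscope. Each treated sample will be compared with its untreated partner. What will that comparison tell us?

It will tell us what we hope it will, and I want you to see why.

You may remember that this mutant, grown on lactate, loses viability in phosphate-buffered saline. That matters when we dilute cells in the buffer to count colonies, because deaths in the tube get counted along with deaths from the stress. Dividing by the untreated count removes them only if treated and untreated cells survive dilution equally well. In such an assay, we would first compare recovery from buffer and fresh medium for both strains in every treatment.

Now follow today's cells. The dye goes into the culture, and we score them in the liquid they were already in. They are never moved into buffer. Whether PBS does its harm through osmotic shock, lack of nutrients or its ions is unsettled, but none of those possibilities has a dilution step to act through here.

So use your normal live and dead staining controls, divide each strain's treated viable fraction by its untreated viable fraction, and compare the strains as usual.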